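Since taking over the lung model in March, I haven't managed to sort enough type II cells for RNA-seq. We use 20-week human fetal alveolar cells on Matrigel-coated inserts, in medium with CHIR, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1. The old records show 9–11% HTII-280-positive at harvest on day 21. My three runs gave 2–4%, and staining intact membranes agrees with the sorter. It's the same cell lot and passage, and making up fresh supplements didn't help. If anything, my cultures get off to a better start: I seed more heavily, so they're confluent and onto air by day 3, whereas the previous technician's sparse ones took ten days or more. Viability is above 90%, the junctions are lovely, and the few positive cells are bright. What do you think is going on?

My best bet is that you are lifting too early. With these fetal cells in this medium, a type I-like sheet forms first, and HTII-280-positive cells accumulate on top over the next week or two, more so when submerged. Air then maintains and matures that population. The old cultures got ten days or more submerged because they were slow to close, while yours get three. Keep both chambers filled until day 14, regardless of confluence, then lift and harvest on day 21.

I'd consider two other causes, in order:

1. Density itself matters. Sparse seeding may let type II cells and their progenitors outgrow their neighbors, whereas early confluence limits that enrichment. Returning to the recorded density would address that.
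2. The dense cultures exhaust their medium, especially when fed only from below. Yellowing between feeds would point to this, and daily feeding should help.

One run can separate timing from density. Set up dense inserts lifted on day 3, dense inserts lifted on day 14, and sparse inserts lifted on day 14, all fed alike. Stain membranes on days 3, 7, 14 and 21, counting HTII-280-positive cells per area as well as percentages. If both late groups recover, it is the timing of the lift. If only the sparse group does, density matters. The best day may vary by lot, so in future lift when the count levels off, as it can fall again by three weeks submerged. Make both late groups large enough to sort, since they are the likeliest to work.

If all three stay low, check whether the Matrigel lot, inserts or base medium changed around March. You could then try 50 nM dexamethasone with 0.1 mM each of 8-bromo-cAMP and IBMX for the last five days, although this alters the transcriptome.

You may also need fewer cells than you think. Low-input RNA-seq works with 1,000 to 5,000 cells sorted straight into lysis buffer, but keep the culture schedule identical across sequenced samples.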